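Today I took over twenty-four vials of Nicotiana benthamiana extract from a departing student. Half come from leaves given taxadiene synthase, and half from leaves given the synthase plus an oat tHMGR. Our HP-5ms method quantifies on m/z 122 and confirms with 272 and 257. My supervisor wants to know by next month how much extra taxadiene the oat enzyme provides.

Those confirming ions will not protect me. In this host, tHMGR drives up a native substance with 122, 272, 257 and 107, arriving about 0.1 minute before taxadiene. I could report a large gain that contains no taxadiene.

The vials lack the control I need, so I will infiltrate tHMGR alone this week. Meanwhile, I will take full scans and search the rising side of each peak for 218, 203, 175 and 147. If they show up, I must separate the peaks and count only the synthase-dependent one matching taxadiene. Failing that, my answer is "undetermined."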